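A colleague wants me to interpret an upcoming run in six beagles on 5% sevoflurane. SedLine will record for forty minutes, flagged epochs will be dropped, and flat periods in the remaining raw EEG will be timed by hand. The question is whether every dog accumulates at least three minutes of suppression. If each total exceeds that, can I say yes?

We'll be counting silences after a machine has screened the recording, and such screens can confuse silence with failure. SedLine sometimes marks heavily suppressed EEG as artifact in unmoving dogs, and at this concentration I should expect some real suppression to be thrown away. That would matter if we were estimating its full duration or ranking the dogs.

Our claim is only a minimum, however. Deleting epochs can subtract suppressed minutes but can never add any, and the ones we count will have been seen on the trace. Restoring every flagged stretch couldn't take a dog back below three.

If all six clear the mark, I'll keep the usual exclusion and report that each had at least three minutes of suppression.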